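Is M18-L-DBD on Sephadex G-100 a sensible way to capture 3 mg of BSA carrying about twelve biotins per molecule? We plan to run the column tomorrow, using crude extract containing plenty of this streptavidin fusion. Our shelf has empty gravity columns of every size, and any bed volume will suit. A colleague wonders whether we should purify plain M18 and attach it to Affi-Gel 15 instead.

Go with the fusion. Your colleague's route pays off when the bed has to be small: amine-coupled M18 holds about 1 mg of this BSA per ml, whereas saturated fusion resin carries less ligand and holds about 0.5 mg. You can use any volume, so doubling the bed closes that gap. The fusion also purifies and immobilizes itself from extract in one step, which suits your deadline. Your 3 mg needs at least 6 ml, so saturate 8 ml of Sephadex with extract, wash it and load your sample.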